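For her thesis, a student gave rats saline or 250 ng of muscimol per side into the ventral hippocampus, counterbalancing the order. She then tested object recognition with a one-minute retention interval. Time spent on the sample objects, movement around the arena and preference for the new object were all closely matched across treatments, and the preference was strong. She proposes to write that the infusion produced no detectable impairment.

**1. What would a hasty rejection of her result get wrong?**

It would attach a seizure confound to the wrong drug. That concern arises with ventral picrotoxin, which blocks inhibition. At the published "subconvulsive" 150 ng per side, or even 100 ng, most rats may show wet dog shakes without aversive stress, and sampling can fall. Either could masquerade as forgetting. Muscimol increases inhibition, so her ordinary reading stands.

**2. How should she finish the analysis?**

She should apply her preset exclusions, including exploration below 5 seconds in either phase. Next she should compare (novel − familiar)/(novel + familiar) within rats, giving a confidence interval. She should also test the treatment-by-object interaction on raw times, followed by each object separately.

**3. Can she add that the task needs no hippocampus?**

She cannot, because she targeted only the ventral part, and dorsal inactivation can impair recognition at the same interval. Published findings on that point conflict, so she would need to check with dorsal infusions in her own setup.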